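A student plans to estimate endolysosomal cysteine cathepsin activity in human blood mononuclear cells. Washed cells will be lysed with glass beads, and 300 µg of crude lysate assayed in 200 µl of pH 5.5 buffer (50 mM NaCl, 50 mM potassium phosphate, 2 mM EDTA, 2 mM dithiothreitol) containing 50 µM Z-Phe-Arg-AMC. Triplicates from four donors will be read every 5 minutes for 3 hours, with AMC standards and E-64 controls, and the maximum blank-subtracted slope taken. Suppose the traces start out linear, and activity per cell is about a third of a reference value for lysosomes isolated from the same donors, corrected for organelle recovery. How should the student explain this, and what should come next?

Z-Phe-Arg-AMC reports mainly cathepsins L and B, and the E-64-sensitive rate measures the enzyme that is free to work in the well. This need not equal the activity originally present inside lysosomes.

Mononuclear cells contain cytosolic cystatins A and B, also called stefins, which inhibit cathepsins that leak from lysosomes. Bead lysis mixes these inhibitors with the enzymes, whereas isolating lysosomes removes most of the cytosol first. The two preparations therefore differ in a way that lowers the crude lysate's activity.

The amounts are sufficient to matter. The assay contains 1.5 mg/ml protein. If stefins make up roughly 0.01–0.1% of that, their concentration is roughly 15–150 nM. They inhibit cathepsin L at subnanomolar concentrations and cathepsin B more weakly, and they still bind at pH 5.5. A loss of two-thirds of the activity is thus plausible.

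Linear traces do not exclude this, because complexes can form before the first reading and leave a constant, reduced rate. E-64 shows that the remaining signal comes from cysteine proteases, but cannot reveal enzyme that was already inhibited. Incomplete lysis or fluorescence quenching could also lower the result, and can be checked by microscopy and by adding AMC standards to lysate.

The student should next add a cytosolic fraction to the lysosomal extract and see whether activity falls below the sum of the separate rates. Inhibition by heated, clarified cytosol would further implicate the heat-stable stefins. A dilution series may show activity per microgram rising, although very tight complexes may not dissociate.

**The shortfall most likely reflects inhibition by cytosolic cystatins during lysis, so the crude assay underestimates endolysosomal activity.** She should confirm this by the mixing test and use gently isolated, washed organelles, corrected for recovery, for the quantitative estimate.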